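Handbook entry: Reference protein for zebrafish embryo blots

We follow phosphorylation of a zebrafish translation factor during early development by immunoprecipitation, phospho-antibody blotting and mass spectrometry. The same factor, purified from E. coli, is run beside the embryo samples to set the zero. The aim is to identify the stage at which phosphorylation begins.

1. Blot and map the untreated reference before calling it zero. Even without a kinase domain, it can acquire phosphate on serine, threonine and tyrosine in E. coli, masking real embryo signals. How often this occurs is unknown.

2. Record its sites and its unsaturated phospho-signal per amount of protein. Keep that batch for every comparison, because preparations can differ.

3. Measure again after any phosphatase treatment, since phosphate can persist.

4. Use it as zero only if it tests negative. Otherwise, subtracting its signal would understate embryo phosphorylation.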